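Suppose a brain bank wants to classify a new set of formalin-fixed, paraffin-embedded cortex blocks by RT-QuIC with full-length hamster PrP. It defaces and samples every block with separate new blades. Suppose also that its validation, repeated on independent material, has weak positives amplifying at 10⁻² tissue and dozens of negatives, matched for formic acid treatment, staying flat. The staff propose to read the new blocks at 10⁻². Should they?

Think about what would make us object. In at least one assay of dewaxed human brain, which uses truncated hamster PrP, some negative samples react at 10⁻² to 10⁻³, and their signals overlap with those of real cases. When you face that overlap, you exclude carry-over and then look for a dilution that pulls the groups apart, trying 10⁻⁴ first.

Now look at this bank's negatives. There are dozens of them, properly matched and cleanly cut, and they are flat at the very concentration the staff want to use. Weak positives amplify there, and the separation holds on independent material. The overlap is absent from this assay. Notice that we know this from the controls, and we don't have to assume anything about the substrate.

What would another hundredfold dilution achieve? It has no false signals to remove, and it could cost the bank its weakest cases. So the staff should go ahead at 10⁻², with their usual cutting routine, plate controls and validated threshold.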